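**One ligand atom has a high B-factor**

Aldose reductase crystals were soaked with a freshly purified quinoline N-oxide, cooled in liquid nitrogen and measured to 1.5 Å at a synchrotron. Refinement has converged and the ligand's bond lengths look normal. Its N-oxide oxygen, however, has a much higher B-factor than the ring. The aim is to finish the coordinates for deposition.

**Possible causes:** The ring may be flipped, the oxygen lost, or the oxygen transferred to carbon, most plausibly giving a 2-quinolone. Transfer can apparently happen in the beam even with pure material, although evidence is scant and its frequency unknown. Normal bond lengths may simply reflect restraints.

**Diagnosis:** Lowering the oxygen's occupancy addresses only loss, so search for where it went. Calculate a simulated-annealing omit map with the ligand and surrounding waters excluded. Confirm the pose from the substituents and inspect the whole ring edge. Suspect transfer when the refined model leaves a negative peak at oxygen and a positive one 1.2–1.4 Å from a neighboring carbon.

**Remedy:** Refine the alternatives under matching conditions, restraining N–O to about 1.30 Å or lactam C=O to about 1.24 Å. Choose by local density, B-factors and hydrogen bonds, since R-free barely responds. Deposit that species with its own definition and mention the soaked compound. A relocated oxygen cannot explain the original affinity. When density is indecisive, retain the N-oxide and say so.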